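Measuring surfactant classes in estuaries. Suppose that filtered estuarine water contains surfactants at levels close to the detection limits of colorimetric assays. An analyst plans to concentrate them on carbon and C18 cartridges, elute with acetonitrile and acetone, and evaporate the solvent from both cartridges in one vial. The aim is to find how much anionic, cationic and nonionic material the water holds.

The shared vial is the detail that matters. There is estuarine water in which pooling these eluates before drying gives lower readings for all three classes than measuring them individually and adding the results. Cationics can disappear below detection, so a class that is present gets reported as absent. The cause is unsettled, and other waters may behave differently.

Dry each eluate in its own vial and redissolve it in about 4 mL of water. From each extract, take 1.1 mL for the ethyl violet anionic assay, 1.1 mL for the disulfine blue cationic assay and 1.5 mL for the cobalt thiocyanate nonionic assay. Treat procedural blanks identically. For each class, calculate:

Concentration = (c₁V₁ + c₂V₂) / Vₛ

Here c₁ and c₂ are the blank-corrected extract concentrations, V₁ and V₂ are the extract volumes, and Vₛ is the volume of water extracted.

Interference persists within each extract, so cationic totals are lower bounds wherever anionics occur. Unless replicate pooled and summed results are detectable and agree for the water in question, use two vials and six assays per sample.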